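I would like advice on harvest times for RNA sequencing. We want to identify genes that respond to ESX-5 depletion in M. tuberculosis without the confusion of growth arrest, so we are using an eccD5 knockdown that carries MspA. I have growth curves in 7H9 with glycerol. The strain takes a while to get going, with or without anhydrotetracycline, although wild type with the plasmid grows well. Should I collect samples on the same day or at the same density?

Match density during exponential growth, but redo the curves first, or your gene list may partly reflect metal stress. That slow start without repression suggests inhibition by the copper and zinc in 7H9, which spare wild type carrying MspA. Either metal suffices, so prepare the base without both. Iron can stay. Because this is documented for only one strain, add each metal back separately to check yours. Choose harvest points once the repressed porin strain keeps pace with unrepressed controls and a repressed empty-vector strain remains inhibited, and grow every sequencing sample in that medium.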